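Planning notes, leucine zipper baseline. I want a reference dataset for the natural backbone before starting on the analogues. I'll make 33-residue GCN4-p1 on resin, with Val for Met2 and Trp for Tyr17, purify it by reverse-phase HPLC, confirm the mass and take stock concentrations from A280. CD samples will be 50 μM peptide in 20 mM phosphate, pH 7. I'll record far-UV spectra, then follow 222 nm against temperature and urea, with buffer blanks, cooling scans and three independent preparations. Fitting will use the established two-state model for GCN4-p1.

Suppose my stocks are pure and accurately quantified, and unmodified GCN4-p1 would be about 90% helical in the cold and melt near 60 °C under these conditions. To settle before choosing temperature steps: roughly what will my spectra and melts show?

Met2 occupies an a position of the heptad, so Val there is formally a core substitution, and core changes can alter a coiled coil's stability or oligomeric state. However, this site lies at the frayed N-terminus, Val already fills the a positions at 9, 23 and 30, and Asn16, which specifies the dimer, is retained. Trp17 sits at an exposed b position and replaces another aromatic residue. Together they should shift the melt by a few degrees at most.

I therefore expect essentially parent behaviour. Cold spectra should show minima at 208 and 222 nm of similar depth, with mean residue ellipticity at 222 nm of roughly −30,000 to −33,000 deg cm² dmol⁻¹. Heating should give one cooperative, reversible transition near 60 °C at 50 μM, and urea should progressively lower that midpoint. The two-state model of a folded dimer and unfolded monomers remains appropriate.

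I'll scan from about 4 to 94 °C in 2 °C steps, which should define the transition and both baselines.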